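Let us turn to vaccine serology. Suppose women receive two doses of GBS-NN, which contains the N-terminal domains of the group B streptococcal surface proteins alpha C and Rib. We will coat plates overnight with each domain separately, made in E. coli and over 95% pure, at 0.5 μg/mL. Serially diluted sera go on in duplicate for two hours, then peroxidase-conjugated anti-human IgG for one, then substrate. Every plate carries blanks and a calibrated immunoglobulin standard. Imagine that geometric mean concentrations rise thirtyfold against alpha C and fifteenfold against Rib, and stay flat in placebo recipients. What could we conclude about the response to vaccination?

In an indirect ELISA, the coated protein captures serum antibodies that recognise it, and the conjugate reports how much of the captured antibody is IgG. Reading serial dilutions against a calibrated standard lets us compare concentrations across plates and visits. Because we coat each domain separately, we measure binding to each half of the vaccine.

Since the coating proteins come from E. coli, we might ask whether we are detecting antibodies to leftover bacterial material. At over 95% purity, contaminating protein amounts to less than 25 ng/mL of the coating solution, probably spread over many different proteins. Any existing antibody to E. coli would contribute both before and after vaccination, which would shrink the fold rise. To create rises of this size, traces in a purified vaccine would have to provoke a response that dwarfs the response to its main ingredient, and that is implausible. The flat placebo values also exclude natural exposure and assay drift as explanations.

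We can therefore conclude that two doses of GBS-NN are strongly immunogenic, raising IgG that binds the alpha C N-terminal domain about thirtyfold and IgG that binds the Rib domain about fifteenfold. Each figure is relative to its own baseline, so the larger rise need not mean a higher final concentration. We have shown a vaccine-induced binding response to both components, with bacterial killing and clinical protection being matters for functional assays and efficacy studies.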